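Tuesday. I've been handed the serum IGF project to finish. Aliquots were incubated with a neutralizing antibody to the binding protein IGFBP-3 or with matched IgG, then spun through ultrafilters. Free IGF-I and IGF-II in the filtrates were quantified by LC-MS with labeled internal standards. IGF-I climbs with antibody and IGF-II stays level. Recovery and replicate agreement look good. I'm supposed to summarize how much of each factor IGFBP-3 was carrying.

The antibody went into serum where the complexes had already formed. Anything it failed to dislodge stayed above the filter, invisible to the mass spectrometer. So each increase reflects roughly the bound amount times the fraction released, and I don't know either fraction. The two IGFs use overlapping sites, but that doesn't entitle me to assume they come off equally.

I need to measure release for each one. I'll load immobilized IGFBP-3 with one IGF at a time, and only afterward add antibody or matched IgG around our serum dose, with IGF held constant. After about six hours I'll wash and detect retained IGF. With blanks subtracted and signals unsaturated, release is 1 − (antibody signal / IgG signal).

If IGF-II stays put, its level reading tells me nothing about its pool. Even good release needs caution, since much of serum IGFBP-3 is also bound to the acid-labile subunit, which my plate lacks. For actual amounts, I'll pull down IGFBP-3 with a nonblocking antibody and quantify both passengers. Meanwhile, IGF-II goes down as "undetermined."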